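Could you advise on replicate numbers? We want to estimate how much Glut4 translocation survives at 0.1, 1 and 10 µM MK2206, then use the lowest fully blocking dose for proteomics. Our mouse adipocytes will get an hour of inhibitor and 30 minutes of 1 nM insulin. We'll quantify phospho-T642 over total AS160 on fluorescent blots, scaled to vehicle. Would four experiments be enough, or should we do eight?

Look first at what you would be replicating, which is a link in the chain standing in for its end. One link can hold while another gives way, so the estimate leans toward too much function, and repetition won't remove that bias. Sequencing more bacteria, for instance, doesn't correct the assumption that every in-frame gene is active, when one added amino acid can inexplicably disable the enzyme.

Eight blots might give you a precise figure for translocation at 1 µM when there is essentially none. You would then choose 10 µM, and risk filling your proteomics with off-target changes.

MK2206 can completely prevent Glut4 translocation while a good share of T642 phosphorylation stays. The mechanism is unresolved and the evidence across labs is inconsistent, so spend your extra replicates checking it in your line. Do at least three experiments with HA-Glut4-GFP, scoring surface HA/GFP in about 50 unpermeabilized cells per condition. Use half-log doses from 0.01 to 10 µM, with and without insulin. Accept the lowest that leaves no more than 5–10% of the vehicle response, provided that inhibitor-resistant Akt2-W80A restores translocation there.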